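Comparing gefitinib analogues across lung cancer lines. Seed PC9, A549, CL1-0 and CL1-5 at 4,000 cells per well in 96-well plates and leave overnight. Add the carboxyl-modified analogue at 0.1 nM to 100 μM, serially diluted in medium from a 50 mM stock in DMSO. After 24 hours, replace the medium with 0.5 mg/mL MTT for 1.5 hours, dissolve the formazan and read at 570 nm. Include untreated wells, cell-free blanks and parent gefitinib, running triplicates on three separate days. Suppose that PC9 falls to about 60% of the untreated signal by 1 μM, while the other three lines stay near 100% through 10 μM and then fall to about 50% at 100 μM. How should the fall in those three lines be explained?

Let's start with what we measure. Formazan reflects the number of attached cells multiplied by their reducing activity, so killing, slowed growth, detachment and depressed metabolism can all lower it.

Now suppose the analogue did nothing to these three lines. Could the solvent give us the fall, given that our controls are untreated? Going from 50 mM to 100 μM is a 500-fold dilution, so the top wells contain 0.2% DMSO. Halving the signal in 24 hours usually takes a few percent, roughly ten times more, so we would expect solvent alone to read near 100%. A matched vehicle well would confirm that cheaply.

Could the compound interfere optically? We remove it before adding MTT, and leftover precipitate would tend to raise absorbance, so that is a poor explanation too.

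We should therefore read the fall as a real, high-concentration effect of the analogue, most likely off-target toxicity or metabolic suppression. EGFR-mutant PC9 responds by 1 μM, as we would expect from EGFR inhibition, whereas the others need roughly a hundred times more, where selectivity is unlikely. We would report A549, CL1-0 and CL1-5 as relatively resistant, with the 24-hour MTT signal halved near 100 μM, without equating that to half the cells dying.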